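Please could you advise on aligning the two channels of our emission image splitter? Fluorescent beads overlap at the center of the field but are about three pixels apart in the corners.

I would correct this in software with a bead calibration. Overlap at the center with a few pixels of error in the corners is common, and usually reflects a small difference in magnification or rotation between the two paths, which the x and y controls cannot remove.

First look at the direction of the offsets. If they point toward or away from the center, the cause is magnification, which you usually cannot adjust. If they run around the center, it is rotation, so check that the dichroic cube is seated and the camera is square to the splitter, then repeat the manufacturer's alignment. Also confirm that both channels focus at the same height, since registration cannot fix a focus difference.

For the calibration, image 0.2 to 0.5 µm multicolor beads, such as TetraSpeck, with your experimental objective, filters and camera region. Aim for at least 50 well-separated, unsaturated beads covering the field, including the corners, and pool several stage positions if necessary. Fit an affine transform, which handles shift, rotation and scale together. Fiji's Descriptor-based registration plugin works well, as do MATLAB and scikit-image.

Test the transform on a separate bead image, aiming for errors below about 0.3 pixels everywhere. If the corners remain systematically off, there is some lens distortion, so use a third-order polynomial with more beads or a spline fit such as bUnwarpJ. Failing that, crop to the region that registers well.

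For experiments, correct each channel for camera offset, shading and background, then apply the saved transform with bilinear interpolation before calculating any ratio. Avoid fitting it to the cells themselves, since real differences between channels can bias it. Take a new bead image each session and whenever the cube is moved.

A useful final check for ratio imaging is a cell with a uniform ratio placed in a corner. A high rim on one side and a low rim opposite means some misalignment remains.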